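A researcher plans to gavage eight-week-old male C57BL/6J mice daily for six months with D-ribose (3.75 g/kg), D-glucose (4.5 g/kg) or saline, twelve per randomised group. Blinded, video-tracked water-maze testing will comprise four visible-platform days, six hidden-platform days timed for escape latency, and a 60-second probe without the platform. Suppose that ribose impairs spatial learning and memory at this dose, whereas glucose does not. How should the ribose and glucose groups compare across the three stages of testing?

Let's start with the doses. Ribose is about 150 g/mol and glucose about 180 g/mol, so both groups receive 25 mmol/kg. We therefore have a matched molar sugar load, with saline covering six months of handling and gavage.

Now suppose we reached the wrong answer although the controls looked fine. Working back from escape latency, we could have mistaken slow swimming for poor learning, since large ribose doses can upset the gut or transiently lower blood glucose. That would need to add substantially to hidden-platform times while sparing four days of visible-platform performance. Short visible trials could conceal mild fatigue, but video tracking gives us speed and path length, and probe quadrant preference depends little on speed. This is unlikely to mislead us, particularly if we dose after each day's testing.

We could also miss a real deficit because visible-platform training teaches the mice the procedure, making the hidden task easier. However, learning to swim to a cue and climb out does not teach them the hidden location, provided we move the visible platform between trials. The groups might converge late in training, but six days of learning curves plus a probe should still reveal an appreciable impairment.

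So we expect ribose and glucose mice to perform similarly on the visible platform, with latencies falling together. On the hidden platform, they should start at similar levels, then ribose mice should improve more slowly, with longer latencies and paths over the later days. In the probe, ribose mice should spend less time in the target quadrant, nearer the chance value of 15 seconds, and cross the former platform site less often. Glucose mice should resemble saline controls throughout.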